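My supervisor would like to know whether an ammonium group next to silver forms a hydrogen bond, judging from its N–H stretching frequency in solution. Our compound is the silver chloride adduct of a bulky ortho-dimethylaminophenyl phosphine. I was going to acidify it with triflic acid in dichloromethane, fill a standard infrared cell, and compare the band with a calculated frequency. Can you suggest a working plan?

Before interpreting a band, make sure the species in the cell still contains silver. Triflic acid is known to take the metal off one complex of this type by protonating phosphorus, even at low temperature. HCl in cold dichloromethane protonates its nitrogen with the Ag–P bond preserved.

Cool 10 mg of yours in CD₂Cl₂ to −70 °C and add 1 equiv of 4 M HCl in dioxane. Check by NMR, between −70 and −50 °C, for an N–H resonance and a new silver-split signal in the proton-decoupled ³¹P spectrum. If you get a phosphorus singlet and a roughly 500 Hz proton doublet, silver has departed and this preparation will not serve.

You will also need a cryostatted cell and chilled transfer equipment, because the product reportedly deteriorates slowly above −50 °C. Collect cold backgrounds of solvent with dioxane and of the neutral complex, since some may remain unconverted.

A lowered frequency could reflect bonding to chloride, which probably joins the silver, so calculate structures with one and with two chlorides. Book the cold cell, and measure the HCl sample once it passes the NMR check.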